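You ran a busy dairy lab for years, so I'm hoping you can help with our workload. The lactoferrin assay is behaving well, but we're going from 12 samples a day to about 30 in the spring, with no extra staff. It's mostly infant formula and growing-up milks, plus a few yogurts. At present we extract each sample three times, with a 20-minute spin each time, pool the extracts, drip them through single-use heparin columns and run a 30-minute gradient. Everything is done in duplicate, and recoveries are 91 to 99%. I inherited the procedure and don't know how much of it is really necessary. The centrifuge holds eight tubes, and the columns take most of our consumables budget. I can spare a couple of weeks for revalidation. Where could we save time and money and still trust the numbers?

I haven't run a lab myself, but I'd drop routine duplicates first, then cut extractions. At 30 samples, your procedure needs eight hours of spinning and 30 hours of HPLC daily.

- Run singles, with one duplicate in ten plus a blank, control powder and spike per batch. Check your historical duplicates support this, and repeat results near specification limits. This saves about 40% of the columns.
- Analyse the three extracts separately. If the third adds under 2%, drop it, then try one larger extraction. Five single loads take just 100 minutes. Yogurt may still need two extractions and pH adjustment. Partially hydrolysed formula and products below 100 mg/100 g may also need two or three to release enough protein. Recovery varies between labs, so check that spikes stay above 90% in each product before cutting back.
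- Try a 10-minute spin, provided extracts stay clear.
- Shorten the gradient to 15 to 20 minutes, preserving resolution, the wash and re-equilibration, and run overnight.
- Use a vacuum manifold at about 1 mL/min.

Column reuse could save more, but needs the most proof. Strip with 2 M NaCl, re-equilibrate, and track recovery and blank carryover over five cycles. Stay with single use if either deteriorates.

Spend week one testing changes individually. In week two, compare old and new procedures on about 20 real samples across all product types over three days, with limits set beforehand, such as bias within 5%. Real samples matter because spikes extract more easily than native lactoferrin. If you're accredited, check first whether duplicates are mandatory.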